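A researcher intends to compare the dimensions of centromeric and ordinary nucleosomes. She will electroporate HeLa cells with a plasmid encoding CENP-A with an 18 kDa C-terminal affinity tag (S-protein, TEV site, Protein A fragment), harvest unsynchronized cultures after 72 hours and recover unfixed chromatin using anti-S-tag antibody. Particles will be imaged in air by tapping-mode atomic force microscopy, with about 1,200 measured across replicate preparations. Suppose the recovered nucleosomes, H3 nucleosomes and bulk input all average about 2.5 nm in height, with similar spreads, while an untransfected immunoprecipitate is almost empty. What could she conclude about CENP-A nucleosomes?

She could conclude that the CENP-A nucleosomes recovered from these transfected cells have essentially the same height as H3 nucleosomes under her imaging conditions, with no sign of a substantially shorter form.

The nearly empty untransfected immunoprecipitate shows that recovery depends on tagged CENP-A, so the match is not due to background chromatin. About 1,200 measurements across replicates should reveal an appreciable shift, and the similar spreads argue against a large hidden population of shorter particles. Heights near 2.5 nm are ordinary for nucleosomes dried on a surface and compressed by the tip.

Could the tag have raised a shorter particle to normal height? Even two copies add only 36 kDa to roughly 200 kDa of histones and DNA. Spread evenly, that would add roughly 5% to each dimension, or 0.1–0.2 nm. The tag also hangs from a flexible tail outside the histone fold, so it is unlikely to rebuild the core or prop it up. It is therefore an implausible way to cancel a large height difference while leaving the spread unchanged.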